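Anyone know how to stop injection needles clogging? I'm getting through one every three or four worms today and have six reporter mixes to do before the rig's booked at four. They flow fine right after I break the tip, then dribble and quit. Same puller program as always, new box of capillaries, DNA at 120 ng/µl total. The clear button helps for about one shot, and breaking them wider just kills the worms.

It's most likely particles in the mix, with dust from the new capillaries next.

1. Spin all six mixes at top speed for 10 to 15 minutes now, move the top half to clean tubes, and load from those. Your DNA concentration is fine.
2. While they spin, pull a dozen needles, using old or borrowed glass if available. Check that the new box matches in diameter and has a filament.
3. Pulse a needle into oil before touching a worm. If only the new glass clogs, switch boxes. If both do, pass the mixes through a 0.22 µm spin filter.
4. If clogging starts only after injections, suspect bacteria or tissue. Let worms crawl on an unseeded plate, use fresh oil, and keep slight positive pressure as you withdraw.

Inject your most important mixes first.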